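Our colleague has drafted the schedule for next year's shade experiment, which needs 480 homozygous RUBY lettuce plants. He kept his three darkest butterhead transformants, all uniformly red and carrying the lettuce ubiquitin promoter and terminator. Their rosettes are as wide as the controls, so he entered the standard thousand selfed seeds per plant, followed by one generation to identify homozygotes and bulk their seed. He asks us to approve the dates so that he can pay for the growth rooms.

Review: The booking should wait, because the seed it depends on is unlikely to exist. Plants this red with this cassette yield around 0–50 selfed seeds apiece, apparently owing to male sterility. Normal rosettes offer no reassurance, and neither will yellow pollen. Deep red offspring may face the same limit, and homozygotes may prove unobtainable.

The urgent job is to secure the lines. He should start staggered wild-type sowings now, transfer their pollen to the red plants' stigmas from the first bloom, and harvest the tagged heads some two weeks later, leaving the others to self. He should also bring on at least three more lines, with patchy plants as backups. Crossing will provide tens of seeds per line, and the carriers will be hemizygous.

If paler plants would serve, he should remake the lines with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, then confirm homozygotes through their progeny. Otherwise, he should design a smaller experiment around hemizygotes. Since the yield forecast has thin support, we should fix dates once he has counted filled seed.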